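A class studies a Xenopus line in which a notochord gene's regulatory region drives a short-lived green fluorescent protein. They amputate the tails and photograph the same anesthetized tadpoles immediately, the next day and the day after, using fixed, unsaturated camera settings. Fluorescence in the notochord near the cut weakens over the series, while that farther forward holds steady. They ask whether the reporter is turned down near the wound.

Question 1. When can fading notochord signal after amputation be misleading?

It can mislead when the signal depends on reagents soaking into a whole tail, as in whole-mount in situ hybridization. A new cut lets them into the notochord, whereas a day of epithelial healing largely shuts them out. Such an assay has to be worked out on the healed specimens, or continued expression may be scored as lost.

Question 2. Could that explain what the class saw?

It could not. They imaged living animals whose notochord cells make the fluorescent protein themselves. No probe, antibody or substrate had to get in, so sealing the wound excluded nothing that the measurement needs.

Question 3. How should they analyze the photographs?

They should proceed in the ordinary way. They outline the same stretch of stump notochord in each image, subtract background, and follow mean fluorescence within each animal, using the forward region as a reference. A consistent drop across tadpoles can be reported as a local decrease in reporter expression.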